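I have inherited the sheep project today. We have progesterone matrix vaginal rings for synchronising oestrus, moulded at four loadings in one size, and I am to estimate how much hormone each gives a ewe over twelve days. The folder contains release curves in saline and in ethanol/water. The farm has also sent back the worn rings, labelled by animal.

I need the leftover hormone measured before trusting those ethanol curves. Progesterone could saturate a ewe's scant vaginal fluid, so that heavier rings deliver nothing extra. Coinciding saline curves would warn me, but only matching losses from worn loadings would convince me, especially as the idea rests on limited human evidence.

For each loading, I will keep the fitted sink amounts, divide the rate constants by (1 + γ), and adjust γ until day-twelve release equals the mean measured loss. Each needs its own γ, or I would erase any plateau.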